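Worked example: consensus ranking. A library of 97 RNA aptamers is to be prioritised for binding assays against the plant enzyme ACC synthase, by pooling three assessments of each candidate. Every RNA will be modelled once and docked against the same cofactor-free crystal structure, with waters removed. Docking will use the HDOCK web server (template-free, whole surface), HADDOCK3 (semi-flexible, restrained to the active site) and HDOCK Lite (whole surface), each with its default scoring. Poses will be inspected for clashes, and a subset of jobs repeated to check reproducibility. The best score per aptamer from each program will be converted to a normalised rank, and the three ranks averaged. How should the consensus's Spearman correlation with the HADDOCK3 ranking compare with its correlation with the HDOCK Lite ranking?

Averaging three ranks gives each method equal influence only if none is largely a copy of another. Here, HDOCK Lite is the standalone version of the HDOCK server's docking engine, with essentially the same rigid-body search and scoring function. With templates disabled, identical structures and whole-surface searches, the two should rank the aptamers almost identically. HADDOCK3 uses different scoring, flexibility and active-site restraints. Clash inspection and repeated jobs would not reveal this duplication.

The consensus is therefore approximately two parts HDOCK to one part HADDOCK3. If the two HDOCK rankings were identical and unrelated to HADDOCK3, the consensus would correlate at roughly 0.89 with HDOCK Lite and 0.45 with HADDOCK3. Shared influences such as RNA size could narrow the gap, but even a correlation of 0.5 between the methods gives roughly 0.94 and 0.76. The gap would vanish only if HADDOCK3 agreed with HDOCK about as well as HDOCK agrees with itself, which is unlikely.

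The consensus should thus correlate clearly more strongly with HDOCK Lite, reflecting double counting rather than greater accuracy. The two HDOCK ranks should be merged, or one dropped, before averaging with HADDOCK3, and candidates favoured by either method should be included in the binding assays.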